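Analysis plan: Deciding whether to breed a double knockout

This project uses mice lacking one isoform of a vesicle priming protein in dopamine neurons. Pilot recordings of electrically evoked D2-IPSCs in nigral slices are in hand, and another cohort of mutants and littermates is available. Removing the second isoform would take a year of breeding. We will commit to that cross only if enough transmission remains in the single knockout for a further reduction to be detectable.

**Primary endpoint.** The decision will rest on current that persists while norepinephrine axons are suppressed in both genotypes. These electrically recruited axons activate D2 receptors and may account for half the mutant response. No additional deletion in dopamine neurons would remove their input, so raw amplitudes would overstate the available effect.

**Acquisition.** With AMPA, NMDA, GABA-A and GABA-B receptors blocked, we will stimulate every minute, recording one cell per slice. Three peaks will be averaged at baseline (B), after eight minutes in the α2 agonist UK14,304 (U), and after eight minutes in the antagonist idazoxan. Each drug will be used at 1 µM.

**Estimation.** Percentage remaining will equal 100 × mean U(mutant) / mean U(control), using per-mouse averages and bootstrapping mice for intervals. The baseline ratio will accompany it.

**Validity.** We will require recovery in idazoxan and expect comparable B − U across genotypes. Matching fractional losses will prompt investigation of rundown or drug effects on dopamine neurons.

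**Decision.** Power calculations for the cross will use mutant U. We will also check for lingering first-isoform protein before breeding.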